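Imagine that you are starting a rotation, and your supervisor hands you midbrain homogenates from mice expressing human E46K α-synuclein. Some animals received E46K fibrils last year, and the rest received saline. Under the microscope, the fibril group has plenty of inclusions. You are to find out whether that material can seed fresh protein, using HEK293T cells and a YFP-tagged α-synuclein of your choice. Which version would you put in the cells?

I expect most of you said E46K. Yet that perfect match can give you a plate indistinguishable from saline. Think about where the aggregates grew. A neuron does not divide, so even a sluggish aggregate has months to accumulate. Your cultured cells split their contents roughly every day, and a slow strain may never catch up.

What you should use is full-length α-synuclein–YFP with two mutations, E46K and A53T. You keep E46K so the protein can take the seed's shape, and you add A53T so it aggregates faster. Either alone can fail.

Now, that mechanism is a proposal, and experience is confined to one cell type. So run the single and double mutants together on those inclusion-bearing brains, which are a better test than synthetic fibrils. Wait about four days, divide total aggregate fluorescence by cell number, and compare each line with its own saline-brain wells.

Finally, could you just be detecting last year's injection? Multiply the injected mass by the fraction of brain in the well, divide by well volume, and make sure you are far below your titrated detection limit.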